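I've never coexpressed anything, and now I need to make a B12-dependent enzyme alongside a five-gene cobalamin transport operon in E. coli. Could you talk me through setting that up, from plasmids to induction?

Use two compatible plasmids with separate inducers, and switch on transport first so that the cells contain cobalamin before the enzyme appears. For most enzymes, I would use a kanamycin-resistant pET vector and request pBAD42-BtuCEDFB, the Booker laboratory's arabinose-inducible, spectinomycin-resistant plasmid. Their origins are compatible, and BL21(DE3) is usually a suitable host.

Transform the transport plasmid first, make those cells competent, then introduce the enzyme plasmid. Keep both antibiotics at 50 µg/mL in plates and cultures, and save a glycerol stock. Transforming both together also works, but gives fewer colonies.

Dilute an overnight starter 1:100 into LB or TB with about 2 µM hydroxocobalamin and grow at 37 °C. Leave out glucose, which represses the arabinose promoter. Add 0.2% arabinose at an OD600 of about 0.2 to 0.3. At 0.6 to 0.8, cool to 18 °C, add 0.1 mM IPTG and continue for 16 to 20 hours. Cover the flasks with foil because cobalamins are light sensitive. If your enzyme also has iron-sulfur clusters, add about 0.1 mM iron and 0.3 mM cysteine at induction, and purify anoxically.

If yours is a reductive dehalogenase, start instead with pTrcHisA (ampicillin) in DH5α, which can give much more activity even with native B12 uptake alone. Put the operon on high-copy pRSFDuet (kanamycin), which can improve loading even without T7 polymerase, possibly through background transcription. The benefit varies by enzyme, so check against the empty vector. Skip the arabinose, chill and purge with nitrogen at OD600 0.8 to 1.0, and induce overnight at 15 °C with 1 mM IPTG.

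Start with 50 mL cultures, comparing 0.025, 0.1 and 0.4 mM IPTG for pET, plus a control lacking the transport plasmid. Check total and soluble protein on a gel, but choose by activity and cobalamin content after a small purification. Don't worry if you cannot see the transport proteins, as they needn't be abundant to work.

If growth stalls after arabinose, cut it tenfold, since excess membrane protein is toxic. If the enzyme is insoluble or poorly loaded, lower the IPTG first. M9 medium with ethanolamine is a good next option because it makes growth depend on B12 uptake, although it is slower. Also try adding the appropriate cobalamin directly to your assay, since some enzymes, particularly adenosylcobalamin-dependent ones, load readily after purification.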